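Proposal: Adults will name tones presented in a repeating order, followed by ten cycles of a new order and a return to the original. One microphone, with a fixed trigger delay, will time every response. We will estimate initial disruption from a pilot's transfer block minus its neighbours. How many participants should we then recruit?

Review: The trigger delay cancels in the subtraction, so it needn't concern us. However, your effect size pools periods that may respond differently, and unresponsive portions dilute responsive ones. In biofilm assays, dissolving all the stain together lets a heavy surface ring mask growth on the well's bottom.

In visual sequence tasks, people start adapting within two or three cycles and readjust similarly on return. If listeners do too, your contrast will be squeezed from both sides, and recruitment will rest on the wrong effect.

Plot the pilot cycle by cycle before choosing a number. Define initial cost in advance, provisionally as median correct latency in the first two transfer cycles minus that in the final training cycles. Score adaptation and recovery separately. Unless the transfer curve is flat, base recruitment on the initial cost and its own variance, since short windows are noisier.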